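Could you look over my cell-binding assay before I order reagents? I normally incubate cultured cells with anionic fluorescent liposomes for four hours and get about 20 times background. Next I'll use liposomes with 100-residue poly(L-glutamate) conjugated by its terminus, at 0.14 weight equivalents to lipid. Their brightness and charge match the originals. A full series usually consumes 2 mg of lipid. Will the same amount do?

Fluorescence from bare liposomes already reflects substantial cell binding, and a coating can take that binding away. Your loading is near the maximum, where end-grafted poly(L-glutamate) can act as a shield despite similar charge.

1. Budget about 20 mg, plus a pilot. Assuming relative association of r = 0.1, your usual dose would give only 1 + 0.1 × (20 − 1), or about three times background.
2. Test the conjugate at 1, 3, 10 and 20 times your normal dose, with untreated cells and normally dosed bare liposomes alongside.
3. Remove autofluorescence and normalise for brightness and dose. The grafted-to-bare ratio in the linear range is your actual r.
4. Interpolate the working dose, expecting about 1/r times the original. Check cell health and residual fluorescence after washing.

Do the pilot first, because the estimate comes from one ovarian cancer line and extra lipid may not restore the signal. If it doesn't, try adsorbing the polymer over poly(L-arginine), which can give roughly ten times bare association. Retest if you change polymers, since grafted hyaluronan can actually improve uptake in CD44-rich cells.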